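Cocoa butter can appear by NMR to contain a crystal form that X-ray diffraction cannot find. The fit allows each form just one decay shape. Probably the real crystals need more, so their leftover signal is assigned to the absent form.

Neutron reflection from surfactant films is usually fitted with one structure for all hydrogen isotope mixtures. Yet buried layers can differ between mixtures, possibly because deuterium alters assembly, and enforcing agreement can distort the fitted layers. In both cases, an untested constraint pushes its error into adjustable quantities.

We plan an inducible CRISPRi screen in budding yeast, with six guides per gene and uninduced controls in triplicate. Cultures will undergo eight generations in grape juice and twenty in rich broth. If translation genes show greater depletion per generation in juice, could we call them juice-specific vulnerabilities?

The rigid shape here is a straight line relating depletion to generations, shared across both media like the film's structure. The juice effect can collect the remainder, as the phantom crystal does. Bacterial libraries can scale nonlinearly, so that division creates false hits. In yeast this is a suspicion, but a plateau would produce just this result.

Check by plotting broth against juice log2 fold changes. A straight trend of slope 2.5 would justify division. Otherwise, add each strain's log2 fold change to its culture's generations to estimate its doublings. Align these across all induced samples with cyclic LOESS, assuming most guides behave alike in both media, and convert back to counts before testing the interaction. Estimates should then centre on zero at every depletion level. Confirm surviving hits with individual growth curves.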